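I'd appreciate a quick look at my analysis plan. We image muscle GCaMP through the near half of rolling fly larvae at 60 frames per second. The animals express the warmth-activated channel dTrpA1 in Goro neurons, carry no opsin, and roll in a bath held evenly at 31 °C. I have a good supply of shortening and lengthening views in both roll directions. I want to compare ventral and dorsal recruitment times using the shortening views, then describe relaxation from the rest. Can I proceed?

Movies like yours arise as a contraction wave circles the body and the microscope catches muscles either entering or leaving the bend. Entering views dominate when light through the objective activates nociceptors, because larvae roll toward that input. Your animals are driven by even warming of downstream command neurons, so that cause is absent. Go ahead with your plan.

1. Tabulate all rolls by view and direction before exclusions.
2. Set t0 when the ventral midline of a middle segment is centered, measure T to its return, and express time as (t − t0)/T.
3. In shortening views, mark recruitment where a muscle both brightens and shortens. Spot-check that tracked ΔF/F increases toward the bend.
4. Compare ventral and dorsal onsets within each body side and roll direction. Expect opposite orders on the two sides, mirrored patterns between directions, and near synchrony across segments.
5. Describe relaxation from the lengthening views, leaving timing unassigned wherever muscles blur together in the bend.

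Your existing recordings suit both questions, and you can keep the same trigger.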